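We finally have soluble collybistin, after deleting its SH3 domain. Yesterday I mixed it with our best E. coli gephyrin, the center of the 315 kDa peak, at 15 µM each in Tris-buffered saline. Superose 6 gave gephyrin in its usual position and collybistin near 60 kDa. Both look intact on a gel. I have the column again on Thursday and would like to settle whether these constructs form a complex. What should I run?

Reporting that these constructs cannot interact would mistake an expected negative for a property of the proteins. Your gephyrin peak contains trimers, which do not hold collybistin through a column in plain buffer, even with SH3 removed. The likely obstacle is suppressed E-domain dimerization.

Before Thursday, recover the preparative fractions around 1.2 MDa, or purify again if they went down the sink. Also take up dried Folch fraction I brain lipids in buffer containing 1% dodecyl maltoside.

Then test collybistin against trimers, trimers plus lipid, higher oligomers, and higher oligomers plus lipid. Bring each protein and any lipid to roughly 17 µM, allow half an hour on ice, and centrifuge. Run in reducing Tris at pH 7.5 with 150 mM NaCl, supplemented with 0.01% detergent whenever micelles are present.

The first mixture should stay negative, the middle two should give a void complex, and the last should give the most. Look for both proteins in the void by gel, and compare with each alone in identical micelles. If you suspect denatured aggregate, test receptor-loop binding.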